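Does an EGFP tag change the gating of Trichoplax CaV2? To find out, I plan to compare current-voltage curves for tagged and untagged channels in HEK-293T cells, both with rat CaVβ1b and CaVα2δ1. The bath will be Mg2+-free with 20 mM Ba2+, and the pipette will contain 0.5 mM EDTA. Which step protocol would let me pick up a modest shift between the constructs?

Hold at -100 mV, leave 30 s between sweeps, and put a 50 ms prepulse to -200 mV directly before every test step. In these cells, Trichoplax CaV2 is stable in Ca2+ but loses peak amplitude with each plain pulse in Ba2+, even with 60 s rests. You would otherwise be looking for a modest shift between curves distorted by pulse order.

The prepulse halts that loss. It also leaves a steady current below the initial plain-step Ba2+ current, so don't blame that reduction on EGFP. Apply it to both constructs from sweep one.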